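Toluidine Blue staining is meant to show whether plant cell walls contain pectin. A few minutes suffices for leaf hairs battered off with beads, whereas gently detached hairs stay faint until left much longer, probably because their walls are less leaky. A treatment established on accessible material can thus give false negatives on tighter material.

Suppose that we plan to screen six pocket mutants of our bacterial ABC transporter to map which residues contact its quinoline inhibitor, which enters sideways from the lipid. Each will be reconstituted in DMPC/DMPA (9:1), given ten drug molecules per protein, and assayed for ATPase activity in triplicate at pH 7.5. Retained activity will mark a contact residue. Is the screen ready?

Our fixed dose resembles the brief stain, the bilayer resembles the wall, and continued activity is our pale hair. Every mutant could score as having lost a contact, even with a perfectly good pocket. Indeed, wild type needs about 300 molecules per protein in these lipids, whereas ten suffice in POPE/POPG. Restricted entry is the suspected reason. Extra time helps the stain, but here the known improvement comes from changing lipids, so revise the screen first.

1. Reconstitute wild type in both DMPC/DMPA and native-like POPE/POPG (4:1), at one lipid-to-protein ratio.
2. Titrate from equimolar to at least 300-fold, allowing an hour at room temperature and giving each series its own solvent control.
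3. Screen the mutants in the mixture that preserves basal activity and permits low-dose inhibition, including wild type on every plate.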